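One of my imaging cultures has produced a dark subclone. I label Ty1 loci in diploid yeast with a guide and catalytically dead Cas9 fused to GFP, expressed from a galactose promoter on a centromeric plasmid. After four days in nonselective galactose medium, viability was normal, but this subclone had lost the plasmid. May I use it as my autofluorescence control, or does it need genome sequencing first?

You can use it without sequencing. Losing CAS9 points to hidden alterations when an active nuclease has been cutting dispersed repeats, because the breaks probably drive that loss while also reshaping other chromosomes. Your protein is catalytically dead, so it makes no such breaks, and centromeric plasmids are routinely lost without selection. Streak the subclone, confirm that the plasmid marker is absent and check that growth is normal. Then grow it in the same medium as your labeled cells and image both with identical settings.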